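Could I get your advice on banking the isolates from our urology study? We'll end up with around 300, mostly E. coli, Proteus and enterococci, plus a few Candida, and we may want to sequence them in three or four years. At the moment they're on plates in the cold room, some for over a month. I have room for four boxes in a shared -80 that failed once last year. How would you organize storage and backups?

I'd freeze everything as glycerol stocks in duplicate, with the second set in a different freezer, ideally in another building. Four 81-place boxes hold 324 vials and four 100-place boxes hold 400, so your space takes one full set. Ask another lab or your biobank for the backup space now.

Start with the oldest plates this week. Subculture onto fresh nonselective agar, using Sabouraud for Candida, and check purity and identity. CLED or MacConkey will stop Proteus swarming over a mixed culture. If a plate won't revive, put a sweep of its growth into broth before giving up. Grow a single colony overnight, then suspend plenty of that growth in 1 mL of tryptic soy broth with 15 to 20% glycerol in each screw-cap cryovial. This also works for Candida. Freeze new isolates as they arrive, since time on plates and repeated passage allow mutations and plasmid loss.

Keep the set in the more reliable freezer as an untouched master, and work from the other by scraping the frozen surface without thawing it. Cryobeads cost more but are convenient for frequent retrieval. Use freezer-proof labels with a unique number, and keep a backed-up inventory of box position, coded patient ID, source, species, collection date and time spent on plates. Revive a few vials from each early batch before discarding the plates, then spot-check yearly.

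Get an alarm on the shared freezer that phones someone, and agree where the boxes go if it fails. If no second -80 is available, liquid nitrogen vapor storage is excellent. Room-temperature agar stabs are a stopgap for E. coli and Proteus, but strains can change in them, and a -20 is unreliable for keeping cultures alive for years.

For sequencing, cheap extra insurance is a cell pellet or extracted DNA from each isolate in a separate, non-frost-free -20. Also check now that your ethics approval covers long-term storage and sequencing.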